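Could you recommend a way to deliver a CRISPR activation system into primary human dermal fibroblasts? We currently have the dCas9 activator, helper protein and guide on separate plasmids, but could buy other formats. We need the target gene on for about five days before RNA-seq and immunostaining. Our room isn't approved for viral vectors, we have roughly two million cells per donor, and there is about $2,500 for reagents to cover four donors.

I would buy dCas9-VPR mRNA and chemically modified synthetic guides, and deliver them with an mRNA lipid reagent such as Lipofectamine MessengerMAX. Primary fibroblasts take up mRNA well, whereas three plasmids would reach only a minority of cells and provoke a DNA-sensing response that muddies RNA-seq. Even sorting on one plasmid's marker would probably leave a mixed population, since a cell expressing one need not express the other two. VPR needs no helper protein and uses ordinary guides. Ask for mRNA with modified nucleosides to limit interferon induction.

Order three guides within roughly 300 bases upstream of the transcription start site, plus a non-targeting control. Pilot them singly and pooled in your best-growing donor. In 24-well plates at about 70% confluence, start with 250 to 500 ng mRNA, 10 to 25 nM guide and 1 to 1.5 µL lipid, changing the medium after four to six hours. Include a GFP mRNA well to check delivery.

Duration is the main uncertainty, since activation often fades after two to four days. Compare a single dose with dosing on days 0, 2 and 4, measuring the target by qPCR on days 2 and 5. Measure IFIT1 or ISG15 too, and reduce the dose if they rise sharply.

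For the main experiment, use two RNA wells and one coverslip per condition, with target guides, identically dosed non-targeting guides and untreated cells. That takes under half a million cells per donor, and each well should yield enough RNA for a library. Process the conditions together and analyze them paired by donor. Allow roughly $1,200 for mRNA, $700 for guides and $400 for lipid and GFP mRNA, but get quotes, as three doses plus the pilot could use around 100 µg. I am assuming sequencing is funded separately.

If lipid delivery is poor or toxic, electroporate the same RNAs on a borrowed Nucleofector or Neon, although redosing is harder. If you only need the protein made, rather than its own locus activated, transfecting the target's mRNA is simpler. Either way, freeze early-passage cells from every donor before you begin.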